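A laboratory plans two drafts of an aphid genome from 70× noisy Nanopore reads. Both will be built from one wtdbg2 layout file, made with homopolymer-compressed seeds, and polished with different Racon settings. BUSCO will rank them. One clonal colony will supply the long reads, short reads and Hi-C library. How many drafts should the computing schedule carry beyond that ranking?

A genetic mismatch between libraries is no concern, since all come from one clone.

Discarding a runner-up calls for more thought, because different routes through the same data can solve different parts of a problem. Runs of wtdbg2 with ordinary and compressed seeds can recover different genes and joins, probably by finding different overlaps. Such runs merit a gene-by-gene comparison and possibly a merge.

These drafts, though, share a layout. Their overlaps and contig paths are fixed before they diverge, so neither can bridge a break in the other. Any difference in BUSCO score will mainly reflect base accuracy, which further polishing addresses.

The schedule should carry one draft, the higher scorer, through Pilon, haplotig purging and Hi-C scaffolding.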